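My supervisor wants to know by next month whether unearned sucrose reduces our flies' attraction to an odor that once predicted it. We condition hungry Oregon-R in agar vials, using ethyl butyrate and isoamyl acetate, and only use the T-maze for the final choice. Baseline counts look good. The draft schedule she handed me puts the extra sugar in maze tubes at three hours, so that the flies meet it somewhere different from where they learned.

I need to change that location. A different place sounds sensible, but mismatch with training does not decide the outcome. Housing-type vials work even for vial-trained flies, whereas sugar in maze tubes is liable to show nothing.

I will pour fresh vials identical to our starvation housing. Our conditioning vials could carry residual esters, and I want no odor present, given that even a novel one preserves the memory.

At the three-hour mark, half the flies get five minutes with dried sucrose paper while half get blank paper. Everyone then waits on plain agar for testing at six hours. My index is the rewarded-arm count minus the opposite count, over their sum, averaged across reciprocal odor assignments. I need at least ten such averages per treatment.

The blank group should retain its preference. So should two satiety controls, one fed normal food for five minutes and one fed sucrose three hours before conditioning. Because the vial effect is unexplained and not widely replicated, I will pilot it first, and claim only weaker expression.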